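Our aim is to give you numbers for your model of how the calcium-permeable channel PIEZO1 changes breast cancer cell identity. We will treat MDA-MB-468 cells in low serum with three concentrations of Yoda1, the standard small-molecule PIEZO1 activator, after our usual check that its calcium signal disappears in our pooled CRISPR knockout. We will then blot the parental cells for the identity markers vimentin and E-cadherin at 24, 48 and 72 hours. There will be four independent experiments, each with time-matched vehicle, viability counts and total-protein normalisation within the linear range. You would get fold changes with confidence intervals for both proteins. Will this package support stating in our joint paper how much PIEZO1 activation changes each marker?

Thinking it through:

The blots will measure what Yoda1 does, so we need to see how much of that we can assign to PIEZO1. Solvent effects and drift in low serum are covered by the time-matched vehicle. Selective cell death could shift either marker without any cell changing identity, but a large shift would need appreciable losses, which the viability counts should reveal. Signal saturation is dealt with by working in the linear range.

That leaves the reach of the knockout check. Losing the calcium signal shows that Yoda1 needs PIEZO1 to raise calcium over minutes. Any action that does not raise calcium is invisible in that assay, whereas the blots collect everything the compound does over three days. Yoda1 is hydrophobic and usually used at micromolar concentrations, and low serum leaves less albumin to bind it, so more is free to enter membranes and reach weaker targets.

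Could a minor side action grow enough to matter? PIEZO1 inactivates and cells adapt to sustained calcium entry, so the intended signal may fade while another effect persists, although labs' results differ on whether any of Yoda1's slow effects survive PIEZO1 loss. Vimentin and E-cadherin turn over across hours to days, allowing a modest, steady change in synthesis or degradation to accumulate. If we measured a twofold rise and 1.4-fold occurred without the channel, only about 1.4-fold would belong to PIEZO1. Three concentrations would not separate these contributions, since both could increase with dose, and four experiments would only tighten the interval around their combined effect.

As it stands, the package supports a statement about Yoda1 treatment, with a real risk of misstating PIEZO1's share. We cannot tell whether the discrepancy will be large, but we are confident that the calcium check cannot exclude it. We should put the existing knockout pool through the same doses, times and blots, with its own vehicle, and report the parental fold change divided by the knockout fold change, with confidence intervals. That ratio is the number for the model and the paper.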